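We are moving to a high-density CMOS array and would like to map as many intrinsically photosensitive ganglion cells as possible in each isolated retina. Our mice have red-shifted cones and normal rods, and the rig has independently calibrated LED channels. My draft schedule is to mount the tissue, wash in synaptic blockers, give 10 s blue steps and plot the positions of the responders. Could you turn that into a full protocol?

The most important change is to add a drug-free test before the wash-in. Denser electrodes cannot identify a light response that produces no change in spiking, and blockade with 10 s steps can leave about two thirds of putative ipRGCs off your map. A cone-matched comparison can find those units while missing most blockade responders, so plan for both.

First, design melanopsin-high and melanopsin-low spectra with equal cone excitation. Make each bright enough that transient rod saturation is expected.

Next, in drug-free medium, deliver ten 10 s steps of each spectrum from darkness, interleaved and 80 s apart. Mark units showing greater sustained or prolonged firing to the high spectrum (t-test, p < 0.0025), provided that there is no equivalent onset increase. Budget about 30 extra minutes.

Then wash in 80 µM DNQX plus 130 µM DL-AP4. Deliver ten 10 s steps of 460 nm light at 15.7 log melanopsin-effective photons/cm²/s, spaced by 90 s. Find peak firing in a 10 s window moved from onset to 15 s past offset, and mark units where it exceeds the 10 s before the step (t-test, p < 0.0025).

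Plot every unit marked by either test as putative, with separate symbols for the groups. Requiring both marks would nearly empty the map. The added test also brings more false positives, and the limited evidence puts them at possibly a third of each group. Run melanopsin knockouts to estimate your own share and uncover rod or cone artefacts. Don't read unmarked units as proof that melanopsin is absent.

Because outcomes differ across laboratories, treat your first few retinas as a check. Append 60 s steps under blockade, and estimate chance passes by shuffling high and low trial labels. Remove the spectral stage if its unique units don't beat chance. Extend the blockade steps if that recovers most of those units. In any other case, map with both tests.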